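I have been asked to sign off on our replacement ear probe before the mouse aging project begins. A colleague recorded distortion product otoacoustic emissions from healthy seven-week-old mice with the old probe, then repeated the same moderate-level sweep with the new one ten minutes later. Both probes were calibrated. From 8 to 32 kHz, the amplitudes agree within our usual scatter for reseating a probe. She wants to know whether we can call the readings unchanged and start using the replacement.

Emissions can stay steady even after extensive outer hair cell loss. That would matter if I were inferring survival in old, well-hearing mice, which can lose half or more of their apical cells with little change in amplitude. I would then need cell counts at each place.

But these are the same young ears measured ten minutes apart. Age-related loss has had no time to develop, and my claim concerns the probe. I will calculate the paired differences at each frequency, record that they fall within reseating scatter, and approve the replacement.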